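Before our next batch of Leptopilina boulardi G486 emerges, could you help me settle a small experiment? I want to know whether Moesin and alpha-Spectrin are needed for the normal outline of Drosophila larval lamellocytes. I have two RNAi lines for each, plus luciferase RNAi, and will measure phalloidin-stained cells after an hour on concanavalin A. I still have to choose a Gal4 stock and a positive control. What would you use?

Most people would first try atilla-Gal4 with WAVE or Arp2/3 RNAi. That control is the trap: these knockdowns deform plasmatocytes but leave lamellocytes looking normal, so success would resemble failure. Knocking down frl, Rac2 or Cdc42 turns lamellocytes stellate.

Although atilla-Gal4 might work equally well, my default is Tep4-Gal4, which gives effective lamellocyte RNAi despite its progenitor label.

Cross Tep4-Gal4 (BDSC 76750) at 25°C to your five lines and to frl RNAi (VDRC 34412). Compare circularity (4π × area/perimeter²) in Atilla-positive cells across three biological replicates, with frl as your positive control and luciferase as the baseline.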